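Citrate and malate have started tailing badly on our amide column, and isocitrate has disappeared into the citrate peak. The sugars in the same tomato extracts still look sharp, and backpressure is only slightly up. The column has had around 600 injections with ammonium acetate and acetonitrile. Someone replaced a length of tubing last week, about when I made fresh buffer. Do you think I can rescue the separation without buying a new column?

Yes, probably. Sharp sugars argue against a void or bad connection, and citrate and malate both bind metals. I'd suspect these causes, in order:

- The new tubing may be stainless steel. Replace it with PEEK or PEEK-lined steel rated for your pressure.
- The buffer may be weaker or at a different pH. Remake it to the original recipe, checking pH before adding acetonitrile. Around 10 to 20 mM at pH 9 is typical, if your column allows it.
- Iron may have accumulated on the inlet frit or packing. Replace any guard, then wash with 50:50 acetonitrile and water, followed by the manufacturer's cleaning procedure.

Change the tubing first and the buffer second, injecting a standard of the three acids after each change. Allow at least 20 column volumes to equilibrate, and run isocitrate alone to locate it, since tomato's abundant citrate easily hides it.

If tailing persists, add 5 µM medronic acid to both mobile phases and recheck sensitivity. Several injections of concentrated citrate can also mask active sites, but follow them with blanks.

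Buy a column only if a borrowed one works on the same system. Meanwhile, if you have MS/MS, the m/z 191 to 73 transition favours isocitrate, though you should check citrate's contribution.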